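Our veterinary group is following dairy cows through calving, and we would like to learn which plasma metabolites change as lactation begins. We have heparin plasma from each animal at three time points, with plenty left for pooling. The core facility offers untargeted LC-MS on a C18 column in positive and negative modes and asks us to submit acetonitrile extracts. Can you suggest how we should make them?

Acidify the plasma, and only then precipitate it. Combine 72 µL with 8 µL of 10% formic acid to reach 1%, vortex, and keep briefly on ice. Add 320 µL of cold acetonitrile, chill, spin and submit the supernatant. Solvent alone may drag albumin-bound metabolites into the pellet. Going below 1% sacrifices benefit, and the facility cannot restore signal by acidifying your extracts. The expected reward is higher intensity in both modes, with steadier replicates mostly in positive. Don't assume that this holds in cattle until you have checked pooled plasma with and without acid.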